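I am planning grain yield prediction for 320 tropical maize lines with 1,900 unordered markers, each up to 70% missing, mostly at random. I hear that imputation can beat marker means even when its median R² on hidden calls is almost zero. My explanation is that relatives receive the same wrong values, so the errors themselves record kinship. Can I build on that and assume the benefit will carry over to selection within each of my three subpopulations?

The effect is real: in tropical maize, random forest imputation can improve yield accuracy by roughly 30% despite a near-zero median R². Your explanation, however, is only one possibility. The median might conceal some usefully recovered markers. The forest might also be recovering differences between subpopulations without improving rankings inside them, so your plan needs a direct check.

Keep all 1,900 markers and withhold yields during imputation. Begin with means, then refill each marker, most complete first, with continuous predictions from a 100-tree forest trained on the other markers. Cycle at most ten times, reverting to the previous matrix as soon as sum((new − old)²)/sum(new²) rises. Budget hours to days of computing.

Next, cross-validate ridge regression repeatedly, giving the imputed and mean-filled matrices exactly the same folds. Calculate accuracy separately within each subpopulation, because a pooled figure also rewards merely telling the groups apart. Use the forest where that within-group gain is larger than the spread between repeats, and do not let poor R² overrule it.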